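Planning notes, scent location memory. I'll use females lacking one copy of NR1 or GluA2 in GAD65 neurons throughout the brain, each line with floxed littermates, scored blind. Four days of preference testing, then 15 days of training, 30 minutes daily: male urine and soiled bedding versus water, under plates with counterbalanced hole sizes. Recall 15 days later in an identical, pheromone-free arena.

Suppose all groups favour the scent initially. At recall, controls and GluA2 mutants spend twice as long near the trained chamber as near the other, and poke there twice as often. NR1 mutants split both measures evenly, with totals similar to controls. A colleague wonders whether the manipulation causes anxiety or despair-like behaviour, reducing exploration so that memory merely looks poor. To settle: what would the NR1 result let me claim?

A female entering the recall arena has just been handled and has not encountered the training scent for 15 days. If anxious or unmotivated, she should freeze, keep to the walls or poke less. To conceal an intact memory, that withdrawal would have to erase a twofold preference on two measures. Instead, the NR1 mutants approach and poke as much as controls, and they initially favoured the scent. They are exploring normally but without direction, so anxiety or despair is an unlikely explanation.

She also finds no pheromone to follow and must rely on remembered cues, such as hole size. Poor discrimination of those cues, weak learning or faster forgetting could each produce an even split. Her initial preference shows that she detects and values the scent, but a single delayed test cannot identify which later step failed.

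The result would support the claim that losing one NR1 copy in GAD65 neurons impairs long-term scent location memory as measured in this task, without reducing exploration, whereas losing one GluA2 copy has no detectable effect. It would not locate the defect in a particular brain region, exclude a developmental contribution, or distinguish acquisition from retention or retrieval.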